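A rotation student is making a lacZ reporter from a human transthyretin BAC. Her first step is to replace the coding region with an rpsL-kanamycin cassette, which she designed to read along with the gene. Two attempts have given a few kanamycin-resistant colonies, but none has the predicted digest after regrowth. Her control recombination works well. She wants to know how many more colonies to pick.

Recovering an intermediate requires stable propagation as well as recombination, and cassette orientation can determine that stability.

**Will more picking help?** Probably not. At transthyretin, same-direction insertion can yield nothing usable, even though the cassette is temporary and has its own promoter.

**What should she change?** She should swap her primers' cassette-binding segments, reversing the cassette, then confirm junctions, digest and streptomycin sensitivity after retransformation and regrowth. The lacZ still follows the gene.

**Should she always reverse it?** No. The evidence comes from one locus, so she should build both orientations at untested ones.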